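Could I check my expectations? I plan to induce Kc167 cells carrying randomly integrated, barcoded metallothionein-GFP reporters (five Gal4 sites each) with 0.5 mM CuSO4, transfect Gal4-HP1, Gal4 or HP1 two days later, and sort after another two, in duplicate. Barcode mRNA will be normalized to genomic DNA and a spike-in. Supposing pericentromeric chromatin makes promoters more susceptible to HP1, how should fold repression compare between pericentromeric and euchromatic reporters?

The comparison depends on tethering and repression both having time to act before sorting. As a rough estimate, 10,000 to 100,000 fusion molecules in a 100 fL nucleus give 0.2 to 2 µM protein, against nanomolar Gal4 affinity for exposed sites. Even allowing for nonspecific binding, five sites per reporter will not exhaust the supply. Copper should not run out either, provided it is restored after medium changes, since 0.5 mM supplies more than ten billion ions per cell at ordinary densities.

Better recruitment near centromeres could imitate greater susceptibility, particularly as the HP1 portion can concentrate the fusion there. However, explaining a twofold difference this way would require euchromatic sites to be substantially underoccupied. That is unlikely with abundant protein and accessible, induced promoters, and compact chromatin would tend to hinder Gal4 binding. Untethered HP1 will also reveal any repression due simply to extra HP1 accumulating in these regions.

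Transcripts made before transfection could mask repression. Allowing roughly 12 hours for the fusion to accumulate leaves 36 hours for decay. With an assumed mRNA half-life of 2 to 6 hours, less than 2% of the old message remains, against 10% residual expression for tenfold silencing. Carryover would therefore compress only very strong effects, and the long life of GFP protein is irrelevant to barcode counts.

Under the stated supposition, pericentromeric reporters should show greater fold repression than euchromatic reporters, meaning a lower Gal4-HP1/Gal4 expression ratio. Both groups will probably be repressed, with overlapping distributions, while HP1 alone should have much less effect. The spike-in preserves the overall decrease, and any scaling error shared across a sample cancels between groups. The size of the gap cannot be predicted from the premise, but the design should reveal its direction.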